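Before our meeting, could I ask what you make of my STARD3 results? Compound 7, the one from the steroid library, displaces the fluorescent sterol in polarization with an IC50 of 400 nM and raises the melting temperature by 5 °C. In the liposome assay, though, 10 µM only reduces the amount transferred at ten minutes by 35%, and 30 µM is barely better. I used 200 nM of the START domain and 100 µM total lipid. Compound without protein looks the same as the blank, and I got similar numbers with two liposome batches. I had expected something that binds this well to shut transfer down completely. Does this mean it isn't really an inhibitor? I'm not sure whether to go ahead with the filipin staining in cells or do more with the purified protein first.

Compound 7 could well be a real inhibitor. Displacement and a 5 °C shift together are good evidence of binding, though even submicromolar binders can inhibit transfer incompletely. I'd spend another day or two on the purified protein before going to cells.

My first suspect is the ten-minute endpoint. If the control plateaus early, a strongly inhibited reaction has time to catch up. For example, with exponential traces and a control half-time of one minute, 35% less transfer at ten minutes means a rate about 85% lower. Look at the full traces if you have them. Otherwise, record time courses with 25 to 50 nM protein and 0.1 to 30 µM compound. Give the compound two minutes with the liposomes, add protein last, and compare initial rates after subtracting the no-protein rate.

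Next is the membrane. A steroid can partition into liposomes, lowering its free concentration while it competes with membrane sterol, so 400 nM in polarization can easily become many micromolar. Try a partly inhibitory dose at 25, 100 and 400 µM lipid, each with its own vehicle control. Stronger inhibition with less lipid would support this.

If you premixed protein and compound, also look for a flat start followed by rapid transfer. Aster domains can do this, probably as the steroid leaves the protein for the membranes, and the initial rate then overstates sustained inhibition. STARD3 may differ, so run both addition orders side by side.

Solubility could also explain why 30 µM is barely better than 10 µM, and your blank wouldn't necessarily reveal it. Check both concentrations in buffer by DLS, and stay below any that form particles. If the compound is soluble and the rates still level off at 35% inhibition regardless of lipid, I'd treat it as a good binder but a weak inhibitor, and try related library members.

Filipin would be hard to interpret now, because steroids can alter endosomal cholesterol through other targets, including NPC1. Once the rates show sustained inhibition, test whether it reverses the endosomal cholesterol accumulation caused by STARD3 overexpression, with cells lacking STARD3 as a specificity control. For the meeting, the most useful thing to bring is a control time course showing whether transfer has already finished by ten minutes, overlaid with a compound trace.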